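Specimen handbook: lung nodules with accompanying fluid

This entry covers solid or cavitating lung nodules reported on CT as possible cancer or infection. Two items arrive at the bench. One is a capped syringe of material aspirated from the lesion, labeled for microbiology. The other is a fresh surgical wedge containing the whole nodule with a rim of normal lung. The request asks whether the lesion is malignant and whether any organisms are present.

1. **Confirm what tissue has arrived.** When pathology receives only needle cores, the needle may have missed the tumor, and fixing some aspirate for a cell block provides a second chance. Here the whole nodule is in the wedge, so that sampling gap is absent.
2. **Send the entire aspirate to microbiology as labeled.** Its cells came from tissue that the pathologist already holds. Fixing a share would only reduce the volume available for culture.
3. **Request the appropriate cultures.** Include mycobacterial and fungal culture, with bacterial culture as indicated. Add tuberculosis PCR when plausible, because PCR and culture can each detect cases the other misses.
4. **Have the pathologist reserve a sterile piece of tissue before fixation.** Formalin prevents culture. Work in a biological safety cabinet, since the lesion may be infectious.
5. **Fix the wedge in 10% formalin and sample the nodule thoroughly.** Request routine histology and organism stains. Complete the examination even if organisms are found, because an infected nodule can also contain cancer.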